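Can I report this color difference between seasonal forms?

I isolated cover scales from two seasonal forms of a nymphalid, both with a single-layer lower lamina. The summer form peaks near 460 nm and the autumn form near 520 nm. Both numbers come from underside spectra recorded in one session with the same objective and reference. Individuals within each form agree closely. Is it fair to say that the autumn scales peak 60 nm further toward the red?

Best answer: Yes. Caution is needed when spectra are compared with calculations from sectioned thickness and an index of 1.56. Measured features can then lie 40–80 nm redward, mimicking 20–25 nm of extra thickness that tilt and coating cannot explain. Reports of that offset vary, so check it with paired sections and spectra if you ever model these scales.

Both of your peaks were measured directly under identical conditions, so no correction applies. Average by individual, subtract the group means, and report the difference with a confidence interval.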